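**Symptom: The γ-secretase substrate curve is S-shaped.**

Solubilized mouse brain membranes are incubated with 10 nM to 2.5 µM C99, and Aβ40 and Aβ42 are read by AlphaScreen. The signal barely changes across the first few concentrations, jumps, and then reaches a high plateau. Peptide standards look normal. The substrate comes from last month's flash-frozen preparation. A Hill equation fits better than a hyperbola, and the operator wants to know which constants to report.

**Likely cause:** Suspect the stored substrate before cooperativity. C99 kept at −80°C, particularly past a week, can distort the foot of the curve while leaving the plateau high. Aβ is thought to aggregate, perhaps with C99, so that the two beads attach to different molecules in one particle. Synthetic standards do not behave this way, and a Hill fit may simply describe the artifact.

**Remedy:** The first and fifth steps matter most.

1. Make new C99 and begin the reactions immediately after elution, neutralization and quantification. Run any conditions being compared together.
2. Have the enzyme ready by then. Solubilize membranes in newly prepared 1% CHAPSO, dilute, and hold at 37°C for two to three hours to raise activity. Use 0.25% CHAPSO in the assay.
3. Pick the stopping time from a time course. Expect delays near 10 minutes for Aβ40 and 30 for Aβ42. Measure without delay, as aggregation grows with time.
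4. Bring C99 under 5 nM for detection, because it competes for the N-terminal antibody, and add the same amount to the standards. If this takes Aβ below the linear range, about 0.25–20 nM, use a smaller dilution and recalibrate with matching C99.
5. Read a dilution series of the reactions themselves, especially those around and below the jump. Accept a range only where calculated concentration times dilution factor is constant within replicate error. If none qualifies, purify again. Additional replicates will not help.
6. Fit accepted rates to v = Vmax[S]/(Km + [S]). Give each product its own apparent Km, since the Aβ40 share declines as substrate increases. Consider cooperativity only if the shape recurs with fresh C99.

**Cautions:** This storage effect rests on qualitative observations from a single laboratory, and aggregation is inferred. No storage period is proven safe, and Km could be off in either direction. Remaining aliquots may still serve for activity checks at saturation.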